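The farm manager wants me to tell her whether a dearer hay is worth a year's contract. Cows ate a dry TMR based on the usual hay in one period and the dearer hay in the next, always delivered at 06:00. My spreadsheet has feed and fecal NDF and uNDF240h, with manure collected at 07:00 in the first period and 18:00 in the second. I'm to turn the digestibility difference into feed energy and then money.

I can't price this difference yet. Fecal uNDF240h, and hence calculated fiber digestibility, is typically at its lowest 0–4 hours after feeding and close to its highest at 12. The usual hay was sampled low and the dearer hay high, so the clock alone could create an advantage of a few points. No dependable correction exists. I'll flag that and request three days on each ration, sampling at 14:00, hour 8, or averaging hours 12 and 24. Since those times are provisional, I'll verify them against full-day composites from several cows before recommending a contract.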